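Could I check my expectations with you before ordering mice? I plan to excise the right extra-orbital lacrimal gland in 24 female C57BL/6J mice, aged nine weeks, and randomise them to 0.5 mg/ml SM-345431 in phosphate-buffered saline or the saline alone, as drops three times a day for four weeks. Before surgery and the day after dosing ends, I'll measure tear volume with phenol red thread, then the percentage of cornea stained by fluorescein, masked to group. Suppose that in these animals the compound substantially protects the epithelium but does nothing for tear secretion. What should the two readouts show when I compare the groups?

Removing the gland takes away much of the aqueous tear supply, and under your supposition neither set of drops restores it. The question is whether the dosing or testing could distort either readout.

The drops add fluid, and SM-345431 is an acidic, coloured compound, so residue could conceivably affect the thread or the fluorescein image. It would have to persist overnight to matter, though, and blinking and drainage clear drops much faster than that, even from a dry eye. The thread also reports wetted length, so a small pH difference would have little effect. Saline lubricates the cornea and may soften the injury somewhat, but both groups receive it, and three brief wettings a day are unlikely to make up for a missing gland.

The thread could also scuff a dry cornea just before you stain it. To hide substantial protection, it would have to damage a large share of the surface. Placed briefly at the lateral canthus, it should leave at most a small peripheral mark, in either group.

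I would expect similar tear volumes and little staining in both groups before surgery. Afterwards, thread wetting in the operated eye should fall markedly and by about the same amount in both, with no meaningful difference between them. Fluorescein staining should rise clearly in the saline group and cover a substantially smaller percentage of the cornea with SM-345431, though it may remain above baseline. Your design should show epithelial protection despite continuing tear deficiency, so I would go ahead and order the mice.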